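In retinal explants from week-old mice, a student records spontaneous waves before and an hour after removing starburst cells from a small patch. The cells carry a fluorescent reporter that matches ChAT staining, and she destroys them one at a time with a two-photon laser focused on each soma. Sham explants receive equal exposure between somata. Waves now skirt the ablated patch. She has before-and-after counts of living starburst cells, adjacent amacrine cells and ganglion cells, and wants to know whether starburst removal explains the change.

The cells worth counting follow from how the damage is delivered. Suppose a class starts at density D and a fraction f dies. The remaining density is D × (1 − f), so f = 1 − (remaining density / starting density). Attributing an effect to one class requires f to be large for that class and small for every other class within the treatment's reach.

An immunotoxin injected into the eye can reach every layer. Killing then depends on uptake and vulnerability, which staining of fixed tissue does not reveal. Horizontal cells can be lost as heavily as starburst cells, so that experiment calls for vertical sections and a marker such as calbindin.

Here the cells were killed by a focused laser. Two-photon damage is concentrated around the focus, and there is no circulating toxin for another layer to take up. The cells at risk are those beside each target, which the student has already counted. The usual local analysis is appropriate.

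1. Confirm that the targeted cells were starburst cells. The match between reporter and ChAT establishes this, and it matters because the reporter determined where she aimed.

2. Calculate f for starburst cells from the same patch before and after ablation.

3. Calculate f separately for adjacent amacrine cells and ganglion cells, since heating or imperfect aim would injure these first.

4. Repeat the calculations for the shams, which account for handling, elapsed time and laser exposure of nearby processes.

5. Average within each mouse and report confidence intervals, checking that they exclude substantial loss of neighbors.

6. Compare the change in the fraction of waves entering the patch between ablated and sham explants.

If starburst loss is large, neighbors are preserved and sham patches still carry waves, she can attribute the change to starburst removal without further histology.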